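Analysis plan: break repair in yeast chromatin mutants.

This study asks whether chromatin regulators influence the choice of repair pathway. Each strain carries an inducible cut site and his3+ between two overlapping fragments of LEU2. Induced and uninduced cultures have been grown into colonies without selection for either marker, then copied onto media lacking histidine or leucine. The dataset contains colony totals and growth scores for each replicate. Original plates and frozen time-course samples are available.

Conventional scoring equates His− Leu+ with single-strand annealing (SSA) and His− Leu− with end joining. Its flaw is that a correctly rebuilt LEU2 does not guarantee growth on a replica, so SSA may be undercounted by up to the whole double-negative class.

We will therefore enter that class as unassigned. For every strain, we will sequence junctions from at least 20 such colonies taken from the original plates, including parental and Leu+ controls. Intact LEU2 with the intervening segment deleted will count as SSA. End joining will require an observed junction, and amplification failures will remain unresolved.

The primary outcome will be (His− Leu+ colonies + f × double negatives) / total colonies, adjusted for uninduced background. Here f is the SSA-positive proportion of tested double negatives, reported with a binomial interval. Prior evidence is too sparse to justify assuming any value.

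Timing will come from junction qPCR scaled to each strain's late sample, interpreted beside cut-site qPCR relative to an uncut locus. Reduced survival with late product and normal junctions will be described as inefficient or delayed SSA.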